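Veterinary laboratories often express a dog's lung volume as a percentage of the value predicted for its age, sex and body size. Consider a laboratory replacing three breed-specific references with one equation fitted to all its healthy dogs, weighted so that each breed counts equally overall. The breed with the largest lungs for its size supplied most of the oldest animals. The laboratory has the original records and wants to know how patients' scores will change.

A quick answer would promise higher scores for the large-lunged breed at every age, and it could be wrong for old dogs. Equal overall weights do not balance each age band. The fitted curve can mistake a growing share of large-lunged animals for preserved volume, and may even rise above every earlier breed prediction.

Human spirometry offers a parallel. At average height, pooled GLI 2023 FVC exceeds the GLI 2012 European value beyond about 78 in women and 91 in men, with weighting the suspected cause. Whether anything similar occurs in these dogs must be checked.

Evaluate the old and new equations across ages and body sizes for each sex, and locate any crossings. Multiply each old score by old prediction / new prediction. Scores fall wherever the pooled prediction is higher. Within each age band, calculate each breed's share as its weight × count divided by the total of those products. If shares trend with age, repeat the scoring with a fixed average of the breed predictions, and report both versions when conclusions differ.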